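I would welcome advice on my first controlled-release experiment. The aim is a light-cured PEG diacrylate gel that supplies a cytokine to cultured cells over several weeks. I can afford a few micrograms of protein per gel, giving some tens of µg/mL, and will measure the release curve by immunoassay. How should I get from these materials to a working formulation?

Most people would rehearse with concentrated lysozyme, then stir their cytokine into the precursor. But lysozyme's complete release from 575 Da PEG diacrylate is a poor guide. At your concentration, IL-4 and TGF-β1 cured into the 4 kDa polymer with Irgacure 2959 give under 2% measurable release in PBS, with radical damage a probable contributor.

Begin instead with your own cytokine at its intended dose, measuring released amount and bioactivity. Follow a dilute spike through sampling and storage. Test solutions with and without initiator, each lit and unlit: loss only with lit initiator implicates curing, while unchanged readings leave retention in the gel possible.

If either is implicated, try this IL-4 procedure first. Cure 100 µL blanks of 10% w/v 4 kDa polymer. Give each five days in 5 mL PBS at 37 °C, sterilise, then allow 24 hours at 37 °C in 500 µL of 2.2 µg/mL cytokine. Sample both gel types in 2 mL medium with 10% fetal bovine serum, renewed each time, and develop whichever supplies enough active protein.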